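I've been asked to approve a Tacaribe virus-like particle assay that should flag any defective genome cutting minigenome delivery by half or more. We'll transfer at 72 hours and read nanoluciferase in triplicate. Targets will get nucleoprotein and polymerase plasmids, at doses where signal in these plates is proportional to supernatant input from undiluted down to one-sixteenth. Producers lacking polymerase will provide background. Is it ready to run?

The boosted targets catch my eye. A detector running near its maximum can lose much of its input without showing it. Overexpressing these two proteins can largely hide Tacaribe interference despite reduced packaging, probably by relieving competition, so ordinarily I'd want untransfected targets.

For a delivery defect to disappear, though, less minigenome would have to give about the same light. At our doses, in our plates, signal follows input across a sixteenfold range. Half the delivery will give about half the signal, and any continued competition would only lower it further. The loss that we're looking for has nowhere to hide.

I'll approve the plan with the helpers as written. We'll subtract background, divide by the control without defective genome, and flag ratios of about one half or less.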